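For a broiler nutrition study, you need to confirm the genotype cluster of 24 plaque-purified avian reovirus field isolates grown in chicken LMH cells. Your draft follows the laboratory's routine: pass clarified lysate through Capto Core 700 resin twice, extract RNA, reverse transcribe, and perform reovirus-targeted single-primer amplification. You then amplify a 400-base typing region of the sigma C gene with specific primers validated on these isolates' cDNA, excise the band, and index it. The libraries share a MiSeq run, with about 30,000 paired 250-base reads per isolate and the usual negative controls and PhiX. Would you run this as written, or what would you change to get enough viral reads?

The strongest case against this draft is that LMH lysate contains abundant chicken RNA, and that some will survive the resin and be copied during single-primer amplification. If that material were sequenced directly, host reads could consume much of a modest allocation, and further depletion might be justified.

Here, however, the library is made from a specific sigma C PCR product that is then excised from a gel. Host material must both amplify with those primers and migrate at the expected size to contribute appreciably. The primers have been validated on these isolates' cDNA, which also answers the most serious concern with such a variable gene, namely that a divergent cluster would fail to amplify. Nuclease treatment or ribosomal RNA depletion would add handling without meaningfully raising the viral fraction. The upstream enrichment is probably more than an amplicon needs, but it is the established route to usable template, and nothing here requires altering it.

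Depth is generous. Even if only a tenth of the 30,000 pairs were usable, 3,000 would remain for a single consensus. Paired 250-base reads span 400 bases with about 100 bases of overlap, covering the weaker read ends. Amplification bias and occasional polymerase errors would matter for measuring rare variants, but they should not change the cluster assigned to a plaque-purified isolate.

Low base diversity is a real feature of amplicon runs, and PhiX is already included for it. Minor index misassignment will not overturn a dominant sequence at this depth, while the negative controls cover reagent contamination and widespread carryover. None of these objections exposes a gap in the design.

Run it as written. I am confident that the specific PCR and band excision will deliver overwhelmingly viral reads, far more than are needed to confirm the genotype cluster of all 24 isolates.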